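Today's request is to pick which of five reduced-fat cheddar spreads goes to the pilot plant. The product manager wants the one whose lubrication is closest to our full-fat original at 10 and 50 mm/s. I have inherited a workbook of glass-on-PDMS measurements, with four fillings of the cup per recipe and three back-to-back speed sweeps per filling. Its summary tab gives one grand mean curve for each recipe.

The three sweeps share one filling, and that matters for an emulsion. Rubbing seems to release fat as a lasting film, reducing friction to an extent that depends on composition. If our original breaks down readily, its grand mean sets the target too low, and I could select a candidate that matches damaged cheese.

I will rebuild all six curves from sweep one alone, taking the mean and standard deviation over the four fresh fillings. Then I will rank candidates by their mean absolute difference from the original at the two requested speeds, treating gaps within the scatter as unresolved. I will flag dips in the raw traces, since the sample may have changed before reaching those speeds.

Sweeps two and three get their own averages. Beside each candidate I will list its proportional drop from first to third peak, (μ₁ − μ₃)/μ₁, as a guide to shear stability.

The film is only an inference, which microscopy before and after rubbing could test. I will also request a tasting, because matching friction does not guarantee matching mouthfeel.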